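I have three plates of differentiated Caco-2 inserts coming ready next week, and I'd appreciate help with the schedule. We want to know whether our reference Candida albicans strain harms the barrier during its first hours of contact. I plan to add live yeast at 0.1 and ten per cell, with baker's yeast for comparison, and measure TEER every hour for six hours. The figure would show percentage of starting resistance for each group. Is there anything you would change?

I would change the main readout and run for longer. Live yeast, including baker's yeast, raise TEER for about the whole period you intend to watch. At ten C. albicans per cell, the junctions come apart during the rise, so your figure would suggest tightening in the very group being damaged.

Before inoculation, check TEER and discard poor monolayers. Keep both doses and the baker's yeast, since they test dependence on dose and species, and add a yeast-free group. Within each group, reserve separate inserts for dye flux, microscopy and membrane extracts.

At time zero, add the yeast, with apical Lucifer Yellow at 1 mg/mL in all the flux inserts. Measure basal fluorescence straight away, exciting at 425 nm and reading at 540 nm. This is F(0). Repeat hourly, sampling all groups alike.

At two hours, fix the microscopy inserts and stain for ZO-1. Look for interruptions in the outline around each cell.

At two, four and six hours, collect membrane extracts and blot them for ZO-1 and occludin. The images and blots are your evidence for the early period, when a lack of dye leakage is inconclusive.

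Continue the fluorescence readings to at least seven hours, which is about when a clear leak appears. I would allow eight. Assay cell death alongside, because dye also crosses where cells are dying.

For the figure, plot 100 × (treated F(t) − F(0)) / (yeast-free F(t) − F(0)) next to the images and blots. Values reliably greater than 100 mean increased leakage. If that follows ZO-1 gaps and loss of membrane proteins without extra cell death, report junction disruption followed by a leak. If death rises as well, report barrier damage involving both junction loss and dying cells.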